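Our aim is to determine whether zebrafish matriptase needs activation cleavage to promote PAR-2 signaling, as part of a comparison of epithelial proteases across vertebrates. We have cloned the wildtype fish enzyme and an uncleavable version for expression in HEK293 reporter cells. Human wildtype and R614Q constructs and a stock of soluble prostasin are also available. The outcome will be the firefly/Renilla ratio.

The primary comparison will use cotransfected, catalytically active prostasin with its membrane anchor intact, at constant HAI-1. Soluble prostasin can leave a competent zymogen silent while stimulating wildtype, falsely suggesting that cleavage is required. Each ratio will be divided by its prostasin-matched no-matriptase ratio, with inactive prostasin and empty vector as negative controls. We will score the fish mutant only if human R614Q and fish wildtype both signal. Because this behavior may not carry across species, we will run soluble protein in parallel, without treating silence there as evidence of a requirement.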